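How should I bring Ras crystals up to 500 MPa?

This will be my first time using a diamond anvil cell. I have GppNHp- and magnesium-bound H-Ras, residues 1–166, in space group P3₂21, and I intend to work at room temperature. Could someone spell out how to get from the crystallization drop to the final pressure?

Load the crystal in mother liquor enriched to 55–65% PEG 400, take it to roughly 200 MPa, and leave it there overnight. Go on to 500 MPa the following day.

The wait is the part that matters most. Driving straight past 300 MPa wipes out diffraction from these crystals, whereas rested ones can diffract well at your target. The reason is unsettled, and nobody has established whether a shorter stop would do. Load the day before you want data, and give it the whole night.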